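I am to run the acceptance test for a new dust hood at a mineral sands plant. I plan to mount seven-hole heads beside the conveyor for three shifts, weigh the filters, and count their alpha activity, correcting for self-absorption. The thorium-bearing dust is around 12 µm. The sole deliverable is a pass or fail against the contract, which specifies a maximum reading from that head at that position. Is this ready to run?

Coarse dust and these heads remind me of intake assessments, where air sampling can fall three- to fourfold below bioassay and the most exposed workers need urine or lung checks. That gap probably arises on the way from filter to person, through missed particles, group averaging and assumed breathing rates.

For it to mislead me, I would have to be inferring somebody's intake. But the contract defines the result as this sampler's reading at this spot, so I am measuring the wanted quantity directly. A different head would answer a different question.

The plan is ready. I'll run the three shifts with the specified heads, weigh and count as intended, and report the corrected readings against the contract value.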